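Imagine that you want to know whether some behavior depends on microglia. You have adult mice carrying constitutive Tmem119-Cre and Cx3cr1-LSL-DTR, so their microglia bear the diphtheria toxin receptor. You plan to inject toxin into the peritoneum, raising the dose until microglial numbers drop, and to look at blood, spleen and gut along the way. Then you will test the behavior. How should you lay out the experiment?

Assume you're depleting lung macrophages, count them at 24 hours, and put a 50 nanogram group next to your main one. Here's why. In these mice, fifty nanograms knocks down lung interstitial macrophages and leaves the microglia standing. Five hundred reduces both, and takes some lung monocytes too. So by the time your titration works in the brain, you've already hit an organ you weren't planning to examine.

Look for CD11b-positive, CD64-positive cells, and keep them apart from CD64-negative monocytes and CD11c-high alveolar macrophages. Be prompt, because a week after the low dose they're back. Inject receptor-negative littermates at both doses, and check microglia on day three and at the end.

Now, suppose the behavior changes at fifty, and only in mice with the receptor. Then it didn't take microglial loss. Suppose it changes only at five hundred. Have you proved it's microglia? You haven't. It could be the monocytes, or a harder, longer hit to the lung. This comparison is a sensible first attempt, with no guarantee. Include it, and if your claim needs microglia alone, validate a cleaner method first.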